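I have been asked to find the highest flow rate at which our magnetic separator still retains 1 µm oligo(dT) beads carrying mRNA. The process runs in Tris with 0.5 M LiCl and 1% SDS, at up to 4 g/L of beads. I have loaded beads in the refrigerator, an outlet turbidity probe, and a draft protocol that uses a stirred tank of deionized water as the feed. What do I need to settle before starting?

The liquid matters most. My instinct says charged beads repel best without salt, but loaded beads can agglomerate in water within minutes, despite vigorous stirring. At my top concentration I should expect clusters of around 6 µm, whereas the salty SDS buffer should keep them near 1.1 µm. Clusters are easier to catch, so the draft could approve a flow rate that loses beads in production.

I will therefore use process buffer and design for single beads. Refrigeration also produces clusters, so each run will start with probe sonication, one minute at about 50 kW/m³ for 0.4 L. Beginning at 4 g/L, I will size the stirred feed immediately and every five minutes throughout separation, with microscopy as confirmation. Clustering lowers turbidity even at constant bead mass, so any drift means sonicating again before I trust the probe.

I also need to check binding capacity and RNA integrity after sonication. These expectations rest on one bead type with purified RNA, so our lysate and dilute washes get their own size checks.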